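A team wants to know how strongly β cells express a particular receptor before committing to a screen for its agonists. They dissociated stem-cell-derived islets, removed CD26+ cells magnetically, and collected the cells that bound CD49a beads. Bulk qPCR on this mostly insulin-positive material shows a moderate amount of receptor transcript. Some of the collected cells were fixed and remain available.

Bulk expression averages over whatever was captured. Assuming similar RNA content per cell, M = f(β)x(β) + f(δ)x(δ) + f(other)x(other), where f is cell fraction and x is expression. Because δ cells can co-purify here, f(δ) may approach one fifth, so M can be substantial even when x(β) is zero. Insulin paired with SLC18A1 cannot determine f(δ). Therefore, co-stain insulin and somatostatin, and calculate f(δ) as somatostatin-only cells over all DAPI+ cells. Findings vary between laboratories, so measure it locally. If it is appreciable, co-stain the receptor with each hormone before screening.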